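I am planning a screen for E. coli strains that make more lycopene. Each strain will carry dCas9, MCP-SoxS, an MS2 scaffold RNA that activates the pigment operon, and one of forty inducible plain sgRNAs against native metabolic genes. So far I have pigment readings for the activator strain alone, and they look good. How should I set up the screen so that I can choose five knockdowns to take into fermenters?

Most people would add the sgRNAs and rank strains by pigment. However, plain sgRNAs appear to outcompete scaffold RNA for dCas9, even without a target. They could remove much of your operon's activation, making useful knockdowns look harmful.

Before screening, rebuild all forty guides on the activator's scaffold, such as b2 with one 3′ MS2 hairpin. Aim them downstream of their promoters, where they still repress despite recruiting SoxS. Keep the activator about 81 bases upstream of the transcription start. Supply enough MCP-SoxS for both guides, and keep guide expression moderate and leak low.

The affinity difference is inferred, and results vary between labs, so run a pilot. Measure pigment and target transcripts with neither guide, each alone and both induced. Repeat with a repressing guide that has no binding site. Inducing this control should leave pigment unchanged. If pigment falls, lower repressing guide expression while confirming that knockdown remains adequate.

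Then rank the forty strains against that matched control, and verify knockdown in your best five before fermenting them.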